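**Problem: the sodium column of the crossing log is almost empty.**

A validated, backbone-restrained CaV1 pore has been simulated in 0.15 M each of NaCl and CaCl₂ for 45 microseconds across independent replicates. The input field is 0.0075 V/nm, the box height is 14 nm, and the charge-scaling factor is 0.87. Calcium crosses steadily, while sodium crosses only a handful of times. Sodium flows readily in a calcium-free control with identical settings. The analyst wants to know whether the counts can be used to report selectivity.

Crossing ratios become misleading when a large voltage is used to speed up sampling. Around 200 mV, a simulated calcium channel can lose most of its preference, so the counts no longer represent physiological selectivity. Here, the effective voltage is V = fELz = 0.87 × 0.0075 V/nm × 14 nm, or about 91 mV. That is within the suitable range of about 100 mV or less, and the ordinary count ratio is the right result to report.

The sparse sodium column is expected. Calcium ions occupy the filter and sodium must get past them, which explains why sodium flows freely in the control. Proceed with the usual analysis.

1. Discard the equilibration period and count complete passages through the pore, excluding jumps across the periodic boundary. Check that no single replicate dominates the totals.
2. Sum the counts and divide calcium crossings by sodium crossings. The concentrations are equal, so no concentration adjustment is needed.
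3. Calculate an exact 95% binomial interval for p, the calcium share of all crossings. Convert both limits to ratios using p/(1 − p). With only a handful of sodium events, expect uncertainty of roughly threefold in either direction.
4. Calculate each conductance as Nq/(tV), where N is the count, t is the analyzed time and q is the unscaled ionic charge. Divide the control's sodium conductance by the mixture's to express the strength of the block.
5. Report the ratio, interval, raw counts, salt concentrations and effective voltage together. State that they describe this modeled open state, and compare them with other simulations at matching effective voltage.

If the interval is too wide for the intended use, extend the runs or add replicates at the same field. Its width depends mainly on the number of sodium events, and halving it on a logarithmic scale takes about four times as much sampling. Otherwise, the existing data are ready to write up.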